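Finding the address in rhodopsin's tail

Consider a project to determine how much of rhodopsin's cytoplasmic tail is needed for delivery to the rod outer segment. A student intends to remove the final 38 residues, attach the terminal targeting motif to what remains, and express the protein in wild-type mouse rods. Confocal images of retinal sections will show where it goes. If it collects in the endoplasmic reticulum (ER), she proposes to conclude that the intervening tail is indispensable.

The proposed deletion changes two things at once. It removes the bulk of the tail, and it removes the lysine bordering the last transmembrane helix. In wild-type mouse rods, tailless rhodopsin needs both that lysine and the motif to reach the outer segment. The student's construct will be retained, yet adding one residue allows about a third of the protein to arrive with the intervening tail still absent.

The lysine may help seat the helix, since cytoplasmic basic residues help set membrane topology. Alternatively, it may give trafficking machinery the spacing or context needed to bind the motif. Restoring it works in either case.

A sound experiment proceeds in four steps.

1. Build four endings on the same truncated protein: nothing, the motif, a short native stub including the lysine, and the lysine followed by the motif. This step matters most, because it separates the residue's contribution from the motif's.
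2. Place a FLAG tag at each N-terminus, away from the junction under study. Prepare full-length, untargeted and ER-resident references as well.
3. Image the rods and divide outer segment signal by total cellular signal. Read each value against the references, so that partial delivery is recognized as rescue.
4. Repeat the key constructs and references in rhodopsin-knockout rods. There the lysine-plus-motif protein remains mostly in the cell body, so its delivery in wild-type cells should not be described as self-sufficient.

Larger tail elements also contribute. Truncated rhodopsin that retains helix 8, the short helix after the final membrane span, exits the ER without the motif. In a truncation ending just after helix 8, mutating its conserved phenylalanine-arginine pair causes retention even with lysine and motif present.

The student should make lysine plus motif her main test construct and judge the motif by its advantage over the native stub.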